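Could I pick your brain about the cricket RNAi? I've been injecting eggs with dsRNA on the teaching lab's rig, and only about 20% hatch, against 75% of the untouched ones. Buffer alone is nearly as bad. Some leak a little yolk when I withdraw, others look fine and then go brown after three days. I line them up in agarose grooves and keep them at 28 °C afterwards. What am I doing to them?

You're probably wounding them, since buffer alone is nearly as harmful. Try these in order.

1. Leaking suggests a wide tip or excess volume. Use a sharp, ideally bevelled, tip around 5 µm, inject about 1 nL shallowly, and withdraw slowly. Check the rig's back pressure isn't causing continuous flow.
2. Late browning may be infection. Rinse eggs well, filter the buffer, and incubate in sterile saline with 1% penicillin-streptomycin stock for two days, then on damp filter paper. Remove dead eggs daily.
3. Drying or rough handling could contribute, so keep them wet and use a soft brush.

Compare 30 eggs each that are only mounted, only pricked, or buffer-injected. Losses will first appear with handling, the wound, or the fluid, respectively. If fluid is responsible, halve the volume and remake the buffer.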